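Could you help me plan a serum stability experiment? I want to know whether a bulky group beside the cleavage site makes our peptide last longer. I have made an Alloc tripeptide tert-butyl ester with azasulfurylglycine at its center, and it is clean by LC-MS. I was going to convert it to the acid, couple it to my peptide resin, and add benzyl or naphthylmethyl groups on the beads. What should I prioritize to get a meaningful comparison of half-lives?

Prioritize getting the whole fragment onto the resin. Yours may break during activation and attach mainly its N-terminal residue, eliminating the position you want to compare. Before ester cleavage, protect the sulfonyl-bound hydrazide nitrogen using Fmoc-OSu and sodium carbonate in aqueous dioxane. Then release the acid with TFA, couple with DIC/HOBt, cap, remove Fmoc with piperidine and alkylate, keeping Alloc on throughout. Precedent is narrow, and a Kaiser test cannot reveal this loss, so verify cleaved samples by LC-MS after coupling and alkylation. Measure half-lives only on purified, full-length analogues.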